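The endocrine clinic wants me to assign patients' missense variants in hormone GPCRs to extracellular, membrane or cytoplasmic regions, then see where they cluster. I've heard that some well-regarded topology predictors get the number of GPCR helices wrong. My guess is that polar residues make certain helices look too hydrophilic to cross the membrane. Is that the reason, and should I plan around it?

My explanation is only a possibility, so I won't adjust hydrophobicity thresholds on its account. The miscounting does happen, affecting roughly half of one collection of human GPCRs with certain tools that benchmark well. Nobody knows why accuracy, and even which tool wins, changes between labs. That rules out choosing by reputation. Using a lone predictor would first mean comparing several on well-characterized receptors in our own pipeline. I'll map the variants onto curated Swiss-Prot regions and, where those are missing, use CCTOP's consensus constrained by experimental evidence.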